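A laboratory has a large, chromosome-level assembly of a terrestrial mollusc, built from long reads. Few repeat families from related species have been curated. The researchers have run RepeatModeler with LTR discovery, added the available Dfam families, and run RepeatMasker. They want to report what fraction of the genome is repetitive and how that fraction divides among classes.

Run standalone Tandem Repeats Finder before reporting any total.

**Question 1. Why is another search needed?**

Library discovery targets interspersed elements, while RepeatMasker's built-in tandem search targets short units. Long satellites can escape both, so most tandem sequence may be missing from a believable total. The gap can reach roughly a quarter of an assembly, but evidence on its usual size is thin, so it must be measured for each genome.

**Question 2. How is the missing sequence counted and masked?**

Replace interspersed repeats with Ns in a working copy so they are not counted again. Search that copy using `2 7 7 80 10 50 500 -d -h -l 10`. Merge the hits as zero-based BED intervals, since one array may appear at several periods. The total is the length of their union with the RepeatMasker intervals, divided by assembly length. Softmask the original with that union.

**Question 3. If HiTE gives a similar interspersed total, are the class percentages confirmed?**

They are not. Pipelines can cover similar amounts of sequence while labeling it differently, so compare each class and report ranges.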